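"No difference from controls" can be misread as proof that a gene has no say in which B cells prevail. Yet if mice receive a protein thickly decorated with a small chemical, cells that bind the chemical win almost outright in either genotype. Only lighter decoration, which lets rivals coexist, exposes the gene's role.

Insect survival tests set a similar trap. At a dose that kills every animal, a somewhat impaired bacterium can match its parent, probably because it remains more than the host can handle. Reduce the dose until a few survive, and the strains can separate. In each experiment, the conditions push so hard that they decide the outcome before genotype can.

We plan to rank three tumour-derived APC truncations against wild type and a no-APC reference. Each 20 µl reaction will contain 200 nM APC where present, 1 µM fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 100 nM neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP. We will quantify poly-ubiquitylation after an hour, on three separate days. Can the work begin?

This design also pushes hard on a limited output, squeezing the samples together. The kinase complex stands where the thick decoration and the lethal dose stood. If it converts half the substrate unaided, even perfect APC can only double the signal. Defects will seem small, and partly active truncations may be indistinguishable from inactive ones.

Revise the plan so that AXIN1 alone accomplishes less. The other fields simply reduce the input, but the demonstrated method here is partial GSK3 inhibition, which suppresses the reaction more when APC is absent. Add about 5 µM CHIR-99021 to every comparison tube before the 5 mM ATP, and stop at 30 minutes. Expect wild type to stimulate about sixfold, with truncations falling into tiers. Confirm the dose in a short titration, and omit the AXIN1 complex for a negative control, since the inhibited reaction is still running.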